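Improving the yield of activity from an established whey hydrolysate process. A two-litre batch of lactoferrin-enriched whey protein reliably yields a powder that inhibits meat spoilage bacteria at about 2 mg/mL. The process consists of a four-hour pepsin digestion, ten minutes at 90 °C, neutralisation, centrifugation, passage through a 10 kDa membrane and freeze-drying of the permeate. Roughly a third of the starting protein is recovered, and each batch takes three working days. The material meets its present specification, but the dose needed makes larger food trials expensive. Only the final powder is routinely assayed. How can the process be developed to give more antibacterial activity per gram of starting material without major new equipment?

I'd first try dropping the 90 °C step and the membrane. Heating can cost a lactoferrin digest much of its potency. Lactoferricin tolerates heat, but the activity may depend on larger fragments or peptides acting together, which a 10 kDa membrane can also remove or separate.

The gain is uncertain for your feed and organisms, so split a digest. Heat half as usual, and stop the rest by gradually stirring in 1 M NaOH until the pH is stable at 8.0, which inactivates pepsin. Match final pH and salt, and assay both unfractionated. A heated MIC at least fourfold higher across independent digests suggests real loss. If the heat also provides microbial control, you'll need a validated replacement.

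From both halves, also assay the supernatant, resuspended pellet, retentate and permeate, all at matched pH. Divide each stream's total protein by its MIC on a protein basis to get total activity units, and compare them per gram of feed. Use dilution steps finer than twofold, or you'll miss worthwhile gains.

If the whole digest meets specification, freeze-dry it unfiltered. If you need the membrane and the retentate is active, try 30 kDa, or wash the retentate with two or three volumes of water and pool the permeates. Cationic peptides can bind to acidic whey proteins and to membranes, so also try filtering at pH 3 to 4, within the membrane's limits. If the pellet is active, extract it with dilute acid or clarify before neutralising.

Next, optimise the digestion in 50 mL portions, sampling at 0.5, 1, 2, 4 and 6 hours, at pH 2 and 3, with 1% and 3% pepsin relative to protein. Four hours may be past the peak, and undigested feed may do as well, so include it. Native beta-lactoglobulin largely resists pepsin, which may explain much of your low protein recovery, but digesting it could simply add weakly active bulk.

To lower the dose further, measure the powder's ash, since neutralisation salt goes straight into it. A small food-grade cation exchange column can then concentrate the active peptides, although the eluate needs desalting. A feed richer in lactoferrin is the simpler alternative, so compare the two on cost per activity unit.

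Confirm the best changes in three full batches and on meat early, including any cooking after addition, because broth gains often shrink in food. If they fall short, test the powder with lactate or nisin to stretch it further.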